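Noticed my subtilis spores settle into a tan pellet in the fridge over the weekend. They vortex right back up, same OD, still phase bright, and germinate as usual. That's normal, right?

Yes, that's completely normal. Spores are dense and settle when left standing, and the tan color is ordinary coat pigment, which is more obvious in a pellet. With the same OD, bright spores and normal germination, your prep is fine to use.

Keep them in water at 4 °C, away from light, and vortex just before taking each aliquot so your doses stay consistent. If you're keeping them for months, an occasional spin and change of cold sterile water helps keep them clean.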